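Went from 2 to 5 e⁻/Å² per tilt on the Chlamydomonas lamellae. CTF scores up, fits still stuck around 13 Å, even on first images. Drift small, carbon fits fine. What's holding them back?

Lamella thickness is my best bet. Extra dose strengthens the rings you already have, but does little for outer rings lost to scattering and defocus spread.

Measure a few tomograms in XZ and compare thickness with fit resolution. If the poor ones exceed about 250 nm, polish to 120–180 nm at 10–30 pA. If surface ice adds much of that, polish everything last and transfer promptly. On existing grids, try nearer the front edge, which is often thinner.

If they're already under 200 nm, check that your starting angle cancels the milling pretilt, including its sign, and refit with CTFFIND5's tilt and thickness options.

Either way, go back to 2–3 e⁻/Å² per tilt. Over 41 tilts, 5 gives you about 200 e⁻/Å², sacrificing detail you'd want for averaging.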